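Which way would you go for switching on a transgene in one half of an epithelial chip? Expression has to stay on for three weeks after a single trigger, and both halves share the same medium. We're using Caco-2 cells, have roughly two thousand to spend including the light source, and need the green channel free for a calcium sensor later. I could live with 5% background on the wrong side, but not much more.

I'd use a doxycycline-inducible, blue-light split Cre with a lox-stop-lox transgene, and illuminate one half through a mask. Recombination makes expression permanent, and light stays local despite the shared medium. The dox gate limits dark leak and keeps later calcium imaging, which also uses blue light, from switching the other half.

1. Build a stable line with Tet-on, Magnet-based PA-Cre and a CAG-driven lox-stop-lox transgene with an mCherry marker. PiggyBac suits the large cargo. Allow two to three months, since Caco-2 cells clone slowly.
2. Sort out cells that are already red, then screen a dozen or so clones. Aim for under 2% switching after a dark dox pulse and three further weeks, and check that they still form a good barrier.
3. Grow the chip to confluence, then add 0.1 to 1 µg/mL dox for 24 hours, using the lowest effective dose.
4. Give one session of 470 nm light, starting at 1 to 2 mW/cm², 20 seconds every two minutes, for 2 to 12 hours. Put a black mask as close to the cells as possible and blacken nearby surfaces, because PDMS and glass carry stray light sideways.
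5. Wash out the dox, keep the chip dark for about three days, and score both halves then and at three weeks. Include an unlit chip to separate leak from scatter, and exclude a boundary strip of about 0.5 mm.

Budget roughly 300 for the LED, driver and mask, 800 for plasmids and cloning, and the rest for sorting and reagents. Borrow a power meter.

If blue Cre stays too leaky, try a dox-inducible PhoCl-caged Cre at 405 nm, whose green fluorescence fades after dox withdrawal. Use full-length Cre-PhoCl-ERT2-ERT2, so that one cut removes both cytoplasmic anchors, since Cre caged at both ends can photoconvert without recombining in stable lines. It may still exceed your 5% limit, so titrate a 24-hour dox pulse from about 2 to 10 nM and check unlit cells six days later.

If your chip has two inlets and steady flow, a few hours of 4-hydroxytamoxifen in one laminar stream can trigger CreERT2 without optics, though PDMS absorbs the drug. And if expression can start at plating, seeding two populations either side of a removable barrier is simplest.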